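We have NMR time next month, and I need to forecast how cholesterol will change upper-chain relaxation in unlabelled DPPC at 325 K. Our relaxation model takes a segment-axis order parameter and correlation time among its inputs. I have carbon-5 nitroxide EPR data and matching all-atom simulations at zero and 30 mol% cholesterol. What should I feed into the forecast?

Use values fitted to the simulated host. Its order will probably rise while its time barely moves, so both the nitroxide's roughly twofold slowdown and a fixed-diffusion cone's speed-up would distort your forecast.

Build unit axes u perpendicular to both sn-2 carbon-5 C–H bonds. Follow ⟨P2(u(0)·u(t))⟩ until it flattens, then fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Enter S and wτ1 + (1 − w)τ2 independently. Individual C–H bonds, which NMR senses, relax differently and need their own curves. Other groups' findings are mixed, so let your measurements test the prediction.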